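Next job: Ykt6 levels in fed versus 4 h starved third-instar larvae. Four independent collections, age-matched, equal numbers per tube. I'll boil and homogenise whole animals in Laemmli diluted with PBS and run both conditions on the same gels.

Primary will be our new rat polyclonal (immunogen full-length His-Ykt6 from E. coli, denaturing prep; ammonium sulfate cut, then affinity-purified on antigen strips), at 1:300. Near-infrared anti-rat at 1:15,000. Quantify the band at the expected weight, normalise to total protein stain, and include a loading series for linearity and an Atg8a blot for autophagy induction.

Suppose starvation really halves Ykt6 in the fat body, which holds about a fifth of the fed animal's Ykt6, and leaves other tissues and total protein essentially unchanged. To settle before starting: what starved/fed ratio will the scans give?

We can start by dividing the fed animal's Ykt6 into 20 units in the fat body and 80 elsewhere. Starvation leaves 10 plus 80, or 90 units. Since total protein is essentially unchanged, normalisation preserves that ratio.

Now we ask whether the band contains anything else. Affinity purification enriches antibodies against the immunogen, but it doesn't exclude a cross-reacting larval protein of the same size. A constant contaminant wouldn't cancel, since it adds to both lanes. Even one as strong as Ykt6 itself, though, would only move us from 0.90 to 0.95. A strong contaminant at exactly that weight is unlikely, and a knockdown lysate would check for it.

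The conditions also differ in gut contents. Fed larvae contain food, including yeast with its own similarly sized Ykt6, and any signal from that would exaggerate the decrease. To pull the ratio down to 0.8, it would need to supply about an eighth as much signal as the whole larva. That seems unlikely for partly digested food and a divergent protein recognised less efficiently. A food-only lane would show whether it contributes.

We should therefore expect a starved/fed ratio of about 0.9 at roughly 23 to 25 kDa. A 10% drop is comparable to ordinary blot variation, so four collections may well show no convincing change, even with clear Atg8a induction. To see the halving, we should blot dissected fat bodies, where the ratio should be about 0.5.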